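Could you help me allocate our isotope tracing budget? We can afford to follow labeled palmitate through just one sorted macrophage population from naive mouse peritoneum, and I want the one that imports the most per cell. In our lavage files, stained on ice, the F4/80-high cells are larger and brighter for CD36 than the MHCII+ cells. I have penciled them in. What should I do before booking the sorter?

Reconsider that choice first. The small MHCII+CD206+ cells should import more despite their dimmer stain. MHCII-high cells raise surface CD36 within 20 minutes at 37 °C, so your files may understate what is available during labeling.

Settle it with a pilot. Give one million lavage cells 20 minutes at 37 °C in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice with cold BSA buffer, stain for viability, F4/80, MHCII and CD206, and run immediately. Compare subsets within each mouse.

For support, look for higher intracellular CPT1A, more Cd36 and Pparg transcript, and greater mitochondrial potential at similar mass. These track uptake here, whereas size does not. Also divide warmed by cold CD36 intensity for each subset after subtracting background. A result above one suggests the cold stain reads low.

Sort whichever population takes up more. If it is the scarcer MHCII+CD206+ one, check your yield before ordering tracer. The pilot cannot tell you whether the palmitate gets oxidized.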